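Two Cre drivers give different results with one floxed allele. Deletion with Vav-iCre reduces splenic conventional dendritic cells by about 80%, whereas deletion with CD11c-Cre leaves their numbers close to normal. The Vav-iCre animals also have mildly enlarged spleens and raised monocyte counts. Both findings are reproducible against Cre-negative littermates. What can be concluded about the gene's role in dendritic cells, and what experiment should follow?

The gene is needed in the haematopoietic system for normal cDC numbers, but these results don't establish a requirement within DCs. My best bet is that it acts in progenitors, before CD11c-Cre has removed the protein. The extra monocytes could reflect diversion from the DC lineage.

Alternatively, CD11c-Cre may leave residual protein, or undeleted cells may fill the compartment. The driver becomes active around the pre-cDC stage, but excision and protein turnover take time, so it could miss a requirement at or after that step. The Vav-iCre phenotype could also be secondary to inflammation or myeloproliferation, given the large spleens.

First, check deletion and protein in sorted pre-cDCs, cDC1s and cDC2s from the CD11c-Cre mice, against the same populations from Cre-negative littermates, to see when the protein is actually lost. If it's gone from mature cDCs, it's largely dispensable for maintaining their numbers, although function remains untested. If some remains, normal numbers show only that they tolerate partial loss.

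The key experiment is a mixed chimera. Reconstitute lethally irradiated recipients 1:1 with Vav-iCre floxed and congenic wild-type marrow, alongside a Cre-negative control mix. After eight to twelve weeks, compare donor contributions across stem cells, MDPs, CDPs, pre-cDCs and both cDC subsets. Selective loss of mutant cells shows an intrinsic defect and locates the stage. Rescue of mutant cDCs, or loss of both genotypes, indicates an environmental effect. Normalise to stem cell chimerism so poor engraftment doesn't mislead you.

Flt3L marrow cultures give a useful preview in about nine days. Include CD26, XCR1 and SIRP alpha in the panel, in case altered CD11c or MHC II is hiding cells.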